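A low bacterial count from a washed seedling root looks like poor colonization. It may mean the opposite. Some Bacillus strains grow in thick clumps that shear away during rinsing, so excellent colonizers are underrated beside their dispersed rivals. Any preparation that keeps some things better than others can rewrite a ranking.

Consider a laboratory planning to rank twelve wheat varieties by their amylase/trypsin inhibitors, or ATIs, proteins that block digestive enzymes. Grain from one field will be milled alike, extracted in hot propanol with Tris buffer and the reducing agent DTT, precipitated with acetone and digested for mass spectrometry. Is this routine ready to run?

Here too, only what survives handling gets counted, and uniform handling need not cause uniform losses. Extraction and precipitation correspond to the rinse, and the different inhibitors to the strains. A variety rich in poorly recovered inhibitors could win an undeserved reputation for low ATI.

Roots cannot tell us which solvent is best. As it happens, this vigorous recipe can recover nearly all the protein yet less ATI than mild bicarbonate, notably the types called 0.19, 0.53 and WASI. The reason is uncertain, and not every laboratory agrees, so a pilot comes first. Extract 50 mg of flour twice, for half an hour at room temperature, with 0.5 mL of 50 mM ammonium bicarbonate, and vacuum-dry the combined liquid. Run both recipes in replicate on several varieties, and compare them inhibitor by inhibitor before choosing.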